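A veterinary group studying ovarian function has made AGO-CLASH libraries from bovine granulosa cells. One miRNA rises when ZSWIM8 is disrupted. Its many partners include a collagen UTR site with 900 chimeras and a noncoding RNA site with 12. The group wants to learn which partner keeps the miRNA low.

Rank filtered sites by predicted binding energy to the miRNA's 3′ region alone, most negative first.

**Which sites qualify?** They need perfect seed pairing, no more than seven straight mismatches afterward, at least six straight pairs within the miRNA's last 13 bases, and positive vertebrate phyloP in both paired segments.

**Why not favor collagen?** Its 900 chimeras may reflect plentiful RNA or easy ligation. The rarer site could have the extensive 3′ pairing that drives degradation.

**Will this work in cattle?** Results elsewhere are mixed, so check whether counterparts of known triggers score well.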